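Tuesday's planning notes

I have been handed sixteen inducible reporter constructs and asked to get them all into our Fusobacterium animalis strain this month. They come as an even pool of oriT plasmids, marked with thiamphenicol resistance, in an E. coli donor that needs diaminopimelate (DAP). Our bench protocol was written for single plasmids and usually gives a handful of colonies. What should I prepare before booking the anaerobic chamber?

A handful won't do. For 95% confidence of getting everything, I need 16 × ln(320), about 92 independent transconjugants. With untreated transfer at 10^-8 to 10^-7, that means roughly one to nine billion recipients, and more to allow for siblings.

My instinct is to heat-shock them, but 42°C probably won't help this species. Ethanol might quadruple the efficiency, so I'll start there.

I'll grow the donor for nine hours and the recipient for six, then harvest and wash both. Only the recipient gets 12% ethanol for 15 minutes, and I must wash that away before the donor goes in. The pelleted mixture goes onto Columbia agar with hemin, menadione and 300 µM DAP for 18 to 20 anaerobic hours at 37°C. I'll select without DAP on 5 µg/mL thiamphenicol.

The benefit is known for only one strain, so first I'll split three independent cultures into treated and untreated halves, counting viable cells before and after. I want more actual colonies, since killing alone could flatter the ratio. If survival is poor, I'll shorten the exposure. Genotyping will tell me when I have all sixteen.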